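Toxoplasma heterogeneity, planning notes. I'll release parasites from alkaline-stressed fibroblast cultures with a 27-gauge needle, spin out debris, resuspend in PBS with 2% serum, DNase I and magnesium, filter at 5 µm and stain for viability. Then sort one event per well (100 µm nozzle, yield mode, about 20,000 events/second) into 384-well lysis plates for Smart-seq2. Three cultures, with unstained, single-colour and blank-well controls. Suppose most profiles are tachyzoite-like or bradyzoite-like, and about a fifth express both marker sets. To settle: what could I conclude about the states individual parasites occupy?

A profile containing both marker sets indicates an intermediate state only if the well received one parasite. Needle passage and DNase reduce clumping, although a 5 µm filter can still pass small pairs. The larger concern is unattached parasites arriving in the same drop.

A 100 µm nozzle typically generates roughly 30,000 drops per second. At 20,000 events per second, that is about 0.7 events per drop, so random arrival gives a target roughly a 50% chance of having company. Yield mode accepts these coincidences and may collect an adjacent drop as well. Singlet gating does not solve this, because two separately detected singlets can share a drop.

If most events are parasites and the two stages are similarly common, roughly a quarter to a third of wells would contain both stages, even with no intermediates at all. Debris or unequal stage frequencies would lower that figure, but the expected artefact is comparable to the observed fifth. Blank wells and staining controls would not reveal it, and replicate cultures would reproduce it.

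The data would therefore support the presence of tachyzoite-like and bradyzoite-like parasites, but would not establish that individuals co-express both programmes. Many of the mixed profiles are probably multiple parasites, although real intermediates may exist among them. The sort should use single-cell mode, singlet gates and a suspension diluted to a few hundred events per second. Mixing two distinguishable strains would measure the remaining doublet rate, and RNA FISH could confirm co-expression within individual parasites.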